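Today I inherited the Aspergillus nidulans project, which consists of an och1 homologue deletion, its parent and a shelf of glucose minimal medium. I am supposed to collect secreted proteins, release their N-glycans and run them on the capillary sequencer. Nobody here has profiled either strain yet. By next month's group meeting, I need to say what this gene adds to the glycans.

I can only see a loss if the parent makes the product. A. fumigatus makes detectable Och1-dependent glycans in Sabouraud but not minimal medium, so that shelf could hide my answer. My species may differ, so I will pilot both and another broth, with uninoculated blanks for background. I will also complement the deletion from the constitutive gpdA promoter. I want parental peaks that are absent from mutant and blank and return with complementation. If only the gpdA strain shows extras, the enzyme works and I need other media.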